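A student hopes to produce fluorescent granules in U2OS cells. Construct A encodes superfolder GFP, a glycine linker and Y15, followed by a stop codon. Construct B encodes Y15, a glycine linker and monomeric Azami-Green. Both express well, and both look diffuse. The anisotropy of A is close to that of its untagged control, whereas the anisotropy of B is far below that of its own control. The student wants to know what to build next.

**1. Do the two diffuse images mean the same thing?**

They do not. Neighboring fluorophores exchange energy, which lowers anisotropy even when clusters are too small to see. B has therefore probably assembled, while A has largely failed. Pelleting the lysates alongside untagged controls provides an independent check.

**2. How should A be rebuilt, and why?**

Its Y15 occupies the extreme C-terminus, a position that can weaken assembly. The student should build Y15, linker, GFP, or keep the present order and insert HA between Y15 and the stop codon. The reason for this effect is unknown, and it may not hold for other cargoes or tails. Expressing both replacements at the same level as A will show whether it holds here.

**3. What would give visible granules with B?**

Its tag is already well placed, but puncta also seem to depend on cargo oligomerization, which probably cross-links fibrils. Superfolder GFP dimerizes weakly, whereas B's cargo is monomeric. The student should substitute tetrameric Azami-Green, or co-express that tagged tetramer as a scaffold for B.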